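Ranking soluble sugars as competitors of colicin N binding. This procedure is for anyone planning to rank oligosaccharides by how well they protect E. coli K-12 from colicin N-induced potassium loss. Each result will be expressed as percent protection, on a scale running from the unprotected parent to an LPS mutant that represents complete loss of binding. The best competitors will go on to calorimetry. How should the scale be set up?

Most people would first try ΔgalU for full protection, since it lacks the UDP-glucose supply enzyme. However, its efflux is almost wild type, so the scale would collapse and small errors would become huge percentages.

1. Start with the transferase mutant ΔwaaF. Like ΔwaaG, it gives no toxin-induced efflux at 100 molecules per cell over seven minutes at 37°C. It also resists by growth, whereas ΔwaaG is partly sensitive. Avoid ΔwaaQ, which still gives some efflux.

2. Run the parent and ΔwaaF with and without toxin in the screening buffer, at the screening dose and duration. Silence under one set of conditions does not guarantee it under another.

3. Proceed only if the parent responds and ΔwaaF matches its untreated cells. Otherwise, reduce the dose or time and repeat.

4. Subtract the matching toxin-free reading from every result, so that background leakage is excluded.

5. Calculate percent protection as 100 × (P − S)/(P − N), where P is the parent alone, S is the parent with competitor and N is ΔwaaF. Send the highest scorers to calorimetry.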